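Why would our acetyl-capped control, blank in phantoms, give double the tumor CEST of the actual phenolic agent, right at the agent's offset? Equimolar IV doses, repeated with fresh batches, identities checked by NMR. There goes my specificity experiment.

Your control is probably being deacetylated in vivo, making it a prodrug of your agent. Blood and liver esterases can cleave aryl acetates within minutes, as they do aspirin, and mouse plasma is especially rich in carboxylesterase. With activation that fast, delivery can matter more than which form you inject. The cap may reduce albumin binding, improve membrane permeability or delay conjugation and clearance, so more phenol could end up in the tumor than when you inject it directly. Which of these applies to your compound, if any, is uncertain.

To check, incubate the control in fresh mouse plasma and tumor homogenate at 37 °C, alongside buffer and heat-inactivated samples. Sample at 0, 5, 15 and 60 minutes, quench in cold acidified acetonitrile, and look for the phenol by HPLC or LC-MS. Then measure both forms in tumors from each group at your imaging time. Snap-freeze and extract with an esterase inhibitor so that cleavage doesn't continue during workup.

Roughly twice the phenol would settle it. If levels are similar, consider a pH difference between compartments, since intracellular release could change the exchange rate. If there is little phenol, check B0 drift against a vehicle injection.

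For specificity, use the methyl ether or the analog lacking the hydroxyl. The latter is safer because ethers can be demethylated, but check stability and tumor exposure for either. Your agent may still be perfectly specific, and the acetate is worth keeping as a potentially better way to deliver it. Don't read its signal as tumor enzyme activity, though, since much of the cleavage probably happens before it arrives.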